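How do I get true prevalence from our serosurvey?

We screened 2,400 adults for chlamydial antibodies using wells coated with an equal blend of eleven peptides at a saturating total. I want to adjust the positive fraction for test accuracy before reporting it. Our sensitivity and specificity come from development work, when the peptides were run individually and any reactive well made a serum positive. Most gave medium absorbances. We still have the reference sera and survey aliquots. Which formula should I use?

Use prevalence = (positive fraction + specificity − 1) / (sensitivity + specificity − 1), but first measure both accuracy figures for the blend itself. Your current sensitivity is probably too high, which would push the prevalence estimate down.

A serum generally reacts less with blended peptides than with its best one alone, even when antigen is plentiful. With eleven, only about one neighbor in eleven matches, so antibodies are thought to bind more often with a single arm and be lost in washing. Strong peptides may sacrifice just a few points of sensitivity. Medium ones like yours can sacrifice twenty or more. The evidence is limited and laboratories get different results, particularly with small blends, so find your own figure as follows.

1. Order the peptides by signal strength and recognition frequency, discounting borderline positives.
2. Prepare the exact survey coating. As a possible replacement, also blend only the strong peptides, preferably from different proteins, splitting the same total equally.
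3. Run both beside the individual peptides on the same reference sera, with the same conjugate and substrate. Include low responders and those recognizing just one peptide. Subtract each serum's no-peptide reading, and establish each blend's cutoff from negatives.
4. Divide each positive serum's blend signal by its top individual signal to get retention, summarizing low responders separately. Anyone whose top signal is below the blend cutoff divided by typical retention may be missed.
5. Extend the replacement with a medium peptide only when that detects more positives overall at the same specificity.
6. Validate on independent sera against separate wells and the best single peptide. These sera should reflect the range of responses expected in your population.

If the original blend performs adequately, rescore the survey with its own cutoff and enter its measured accuracy in the formula, carrying the uncertainty into your interval. Otherwise, retest the aliquots with the validated replacement, or in separate wells if you lack strong peptides.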